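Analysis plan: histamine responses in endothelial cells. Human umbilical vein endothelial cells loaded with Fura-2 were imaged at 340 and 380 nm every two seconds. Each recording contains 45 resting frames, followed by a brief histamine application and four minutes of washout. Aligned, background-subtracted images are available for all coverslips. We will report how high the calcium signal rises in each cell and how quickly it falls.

Remove drift from the 340/380 ratio before measuring any response. Fit D(t) = a·exp(−bt), allowing either sign of b, to the field-averaged ratio in the 45 resting frames alone. Extrapolate it and correct each cell as Rc(t) = R(t)·D(0)/D(t), then subtract that cell's baseline. Keep the final frames out of the fit, because calcium often remains elevated there. Subtracting a constant is insufficient because the two signals can fade at different rates, distorting peaks and especially recovery times. Confirm that unresponsive cells stay flat after correction.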